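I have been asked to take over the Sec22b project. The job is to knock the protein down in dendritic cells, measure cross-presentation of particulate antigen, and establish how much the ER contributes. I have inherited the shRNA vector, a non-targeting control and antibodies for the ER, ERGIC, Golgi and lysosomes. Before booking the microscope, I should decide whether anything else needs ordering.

I need antibodies to IRAP and syntaxin 6. Their storage endosomes can all but vanish with this knockdown, and nothing in my box would reveal it. Since cells lacking IRAP have faster-maturing phagosomes and cross-present badly, I could credit the ER with another compartment's work.

My priority is a plot of each marker against leftover Sec22b in individual cells. Patchy silencing will give me the dose range for free. I will take unsaturated stacks of at least ten planes at matched settings, with LAMP1 as my steady control. GM130 will outline the Golgi, letting me compare syntaxin 6 per unit area outside and inside it in case the protein has merely moved.

If both markers hold up, I can set this worry aside. If they track Sec22b downward, I will isolate bead phagosomes and measure maturation (LAMP1, Rab7 and remaining antigen) separately from ER delivery (calnexin).

I also want a hairpin-resistant rescue construct. The endosome effect rests on a single shRNA with reported off-target activity, and it has not been shown to cause the presentation defect.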